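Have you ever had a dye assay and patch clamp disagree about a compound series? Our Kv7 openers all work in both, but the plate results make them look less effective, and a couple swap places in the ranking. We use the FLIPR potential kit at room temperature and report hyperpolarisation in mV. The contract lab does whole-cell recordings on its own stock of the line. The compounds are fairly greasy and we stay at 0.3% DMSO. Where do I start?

This is a common disagreement, and my first bet is that you are comparing different quantities. Voltage clamp reports extra current or a shift in activation, whereas the dye follows membrane potential, which cannot go below the potassium equilibrium potential. A modest opening can use up that range, so strong openers bunch together, and compounds that shift activation can swap places with those that raise maximal current.

Start by asking the contract lab for its protocol, temperature and currents near your resting potential, then rerank on those. Have them run retigabine and the swapped pair in current clamp, ideally perforated patch, using your buffer. If those voltages match the plate, both assays are right.

If their hyperpolarisations are larger by a constant factor, suspect your mV conversion. Potassium steps with GHK voltages depend on assumed permeabilities, which can compress the scale and shrink every response. Halved fluorescence should mean roughly 25 to 30 mV, though plate readers may differ. If yours means under about 18, refit ln(F/F0) against Nernst voltages for steps above 10 mM, allowing an intercept. That only holds if potassium dominates the potential, and openers take you below the calibrated range. Anchor the curve to measured voltages, or report percentage of maximal retigabine response. Calibration alone won't reorder compounds, though.

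For the swaps, look at compound loss and dye interference. Greasy compounds stick to plastic and cells, while perfusion keeps replenishing them, so check whether the shortfall tracks logD. Dilute in DMSO, make the aqueous step at the last moment in low-binding plates, keep serum and BSA out, and read to a plateau. LC-MS on the well fluid will confirm losses. To catch interference, test in parental cells and with 10 µM XE991, where a true Kv7 response should disappear. Your 0.3% DMSO is fine if matched throughout.

The two cell stocks may also differ in expression and resting potential. If retigabine disagrees in current clamp despite a sound calibration, exchange vials.

I would run full curves of the swapped pair on three days before chasing this, since twofold potency differences are often noise. If the swap holds, rank on the patch activation shift and use the dye for triage, or move to thallium flux.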